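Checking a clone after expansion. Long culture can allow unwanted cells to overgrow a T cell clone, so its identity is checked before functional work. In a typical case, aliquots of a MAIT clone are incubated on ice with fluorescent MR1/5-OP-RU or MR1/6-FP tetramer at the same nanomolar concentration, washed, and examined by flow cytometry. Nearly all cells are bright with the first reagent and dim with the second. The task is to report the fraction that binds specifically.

MR1/6-FP needs extra scrutiny in activation assays with dendritic cells, where high doses can stimulate a clone even though the plate-bound reagent is silent. Here, the clone is simply stained on ice. No dendritic cells are taking up tetramer, and the readout is binding, so that concern does not apply. Use the control in the normal way. Gate on live single cells, set the threshold with the 6-FP aliquot, apply it unchanged to the 5-OP-RU aliquot, and report the percentage above it.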